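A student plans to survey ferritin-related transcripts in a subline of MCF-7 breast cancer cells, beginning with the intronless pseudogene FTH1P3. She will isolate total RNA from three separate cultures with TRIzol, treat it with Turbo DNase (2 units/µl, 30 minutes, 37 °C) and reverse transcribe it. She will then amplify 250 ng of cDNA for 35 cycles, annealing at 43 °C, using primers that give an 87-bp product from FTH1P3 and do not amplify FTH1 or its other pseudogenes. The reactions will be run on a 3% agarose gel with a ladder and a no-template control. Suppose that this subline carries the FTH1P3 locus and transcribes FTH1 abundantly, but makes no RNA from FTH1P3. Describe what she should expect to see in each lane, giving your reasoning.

Let's start with what could serve as a template. There is no FTH1P3 RNA, and the primers don't amplify FTH1 or its other pseudogenes, so abundant FTH1 cDNA gives us nothing. That leaves the genomic locus. For an ordinary spliced gene, we rely on introns to distinguish DNA from cDNA. Here both would give the same 87 bp, so we depend on removing the DNA.

How much might survive? As a rough estimate, suppose a reasonable TRIzol preparation contains 0.1–1% DNA. In 250 ng of RNA-equivalent input, that is 0.25–2.5 ng, or tens to hundreds of copies of the locus. Untreated, this could well give a band. But a working Turbo DNase digestion should cut amplifiable copies by roughly a thousandfold or more, leaving less than one per reaction. With realistic efficiency, we need something like ten copies for a clear band this short after 35 cycles. Heavy interphase carryover or a poor digestion could get us there, but we have no reason to expect either.

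We should also consider the 43 °C annealing step, which favours primer-dimers. Given the stated specificity, we don't expect a ferritin product, but we might see a diffuse signal at roughly 30–50 bp. A 3% gel should separate that from 87 bp.

So we expect the ladder to show its usual bands, all three culture lanes to show no 87-bp band, and the no-template lane to show none either. Any of the reaction lanes may contain faint primer-dimer. To make the blanks interpretable, she should amplify FTH1 separately to show that the cDNA is good, and use genomic DNA to show that the FTH1P3 primers work. A no-RT reaction for each culture would identify any unexpected band from surviving DNA, which the no-template control cannot do.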